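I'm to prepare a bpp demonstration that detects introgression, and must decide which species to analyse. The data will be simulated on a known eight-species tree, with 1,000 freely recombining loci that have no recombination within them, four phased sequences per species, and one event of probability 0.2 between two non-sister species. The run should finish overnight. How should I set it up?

The usual objection is that recombination within loci violates the model, but these loci have none.

I do pause at dropping species, since an answer can look secure merely because nobody varied the selection behind it. In bpp, support for a few percent of introgression can change with the species and other events included. That concern involves faint signals, single sequences and an uncertain history.

Here I have a strong event, several sequences per species and lineages that I can specify correctly, conditions in which the test has nearly full power. I'll take the donor, recipient and recipient's sister, fit the event, check convergence as usual, and look for a Bayes factor above 100.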